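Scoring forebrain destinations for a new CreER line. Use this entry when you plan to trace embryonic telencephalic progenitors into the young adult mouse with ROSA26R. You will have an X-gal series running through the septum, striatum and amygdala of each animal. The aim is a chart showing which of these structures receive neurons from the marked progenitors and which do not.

1. Leave unstained structures unscored at first, because they can contain descendants.
2. Confirm that Cre acts in the progenitors before the neurons arise, for example by comparing tamoxifen on successive days. This step matters most, since ROSA26R labels most adult forebrain neurons with a suitable driver. If recombination is poor, consider removing any retained neomycin cassette.
3. Check neuronal labeling yourself, because labs get different results. Immunostain the unstained structure and a known target for β-gal and NeuN in several mice and a Cre-negative control. Double-positive cells in the unstained structure, absent from the control, mean X-gal missed neurons. A faint known target sends you back to step 2, but a strong one does not prove absence elsewhere.
4. For remaining negatives, make a separate Tau reporter cross, as limited evidence suggests it shows additional neurons. Match tamoxifen, age and section levels.
5. Credit a difference to the reporter only when it repeats across animals and litters, because CreER labeling is mosaic.
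6. Chart anything still unlabeled as "no contribution detected," and list the driver, pulse day and reporters beside it.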